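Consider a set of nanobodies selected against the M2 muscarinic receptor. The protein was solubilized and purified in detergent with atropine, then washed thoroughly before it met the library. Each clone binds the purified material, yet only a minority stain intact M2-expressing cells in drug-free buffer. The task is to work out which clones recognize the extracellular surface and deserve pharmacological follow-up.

Stain every clone with and without atropine, and with several other ligands, before assigning its epitope. The procedure follows from what produces the signal.

At nanobody concentration N, the fraction of accessible receptor bound is N/(N + K), where K is the nanobody's dissociation constant. An inward-facing epitope gives no signal because it is inaccessible. An outward-facing one gives almost none if K greatly exceeds N. A bound drug can supply contacts that lower K, so adding it can separate these otherwise identical negatives. Whether such clones get selected through residual drug or a detergent-induced conformation is unresolved, and their frequency must be checked for each campaign.

1. Because K can hinge on one functional group, test atropine itself alongside vehicle. Because the partner may be another compound, add any expression ligand, an agonist, and two or more antagonists of varied size and substitution.
2. Because the pocket must be filled, require L/(L + Kd) ≈ 0.99, where L and Kd are the drug's concentration and dissociation constant. Thus L must be about 100 times Kd. Preincubate at 10 µM for 30 minutes at 4°C.
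3. Add an equal volume of nanobody for one hour, making N 250 nM. This halves L, so drugs with Kd above roughly 50 nM need a higher starting dose.
4. Because binding is reversible, hold L at saturation, usually 5 µM, through washes, secondary staining, and acquisition.
5. Because signal also reflects expression and stickiness, gate on a separate surface tag and start with a fivefold threshold over ligand-matched, receptor-negative cells.
6. Comparing conditions then identifies ligand-independent, ligand-blocked, and ligand-dependent hits. Universal negatives remain unassigned pending permeabilized staining.
7. Verify the change in K by titration with and without drug. Since stabilization is mutual, confirmed clones are candidate allosteric modulators. Titrate the partner antagonist against fixed agonist with and without nanobody, and measure radioligand dissociation, which can slow even when signaling barely changes.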